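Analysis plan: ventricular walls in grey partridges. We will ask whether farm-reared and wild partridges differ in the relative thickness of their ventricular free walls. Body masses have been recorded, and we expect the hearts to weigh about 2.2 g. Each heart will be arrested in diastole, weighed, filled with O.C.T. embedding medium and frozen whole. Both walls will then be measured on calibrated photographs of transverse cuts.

Each ventricle will receive half its predicted stroke volume, calculated in millilitres as 0.5 × 0.175 × M^1.05, where M is heart mass in grams. A 2.2 g heart therefore gets 0.20 mL per side, enough to outline the cavities. We will not restore end-diastolic volume, which is about three times larger, because even one stroke volume can rupture the right wall during freezing. Since support for this fraction is preliminary, we will first freeze and section spare hearts, lower the fraction if they tear, and then fix it for both groups.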